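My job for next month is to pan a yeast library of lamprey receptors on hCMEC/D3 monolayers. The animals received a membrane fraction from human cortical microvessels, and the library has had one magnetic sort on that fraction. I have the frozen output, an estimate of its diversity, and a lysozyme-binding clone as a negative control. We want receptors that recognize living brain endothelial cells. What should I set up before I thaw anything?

The first thing I need is matrix plates, which take about a week. Basement membrane can survive fractionation, so the sort may have kept more clones against matrix than against cells. Monolayers would offer those clones plenty to hold, and my lysozyme control would make their enrichment look like success. Plastic or collagen would present too few of the relevant antigens to remove them.

I'll take hCMEC/D3 to 90% confluence and add 500 kDa dextran sulfate for 4–6 days, after checking what dose they tolerate. Brief treatment with 0.5% Triton X-100 and 20 mm ammonium hydroxide, that is, 0.02 mol/L, should remove the cells. I'll rinse thoroughly and verify that matrix is left.

From round one onward, the yeast will always spend two hours on that matrix at 4°C before the nonbinders get two hours on live cells. Only yeast retained by the cells go forward.

For both plates I'll divide output by input, then follow the cell-to-matrix ratio. Below one, matrix binding dominates. I want it comfortably above one, with cell recovery clearly beating the lysozyme clone, before I pick anything.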